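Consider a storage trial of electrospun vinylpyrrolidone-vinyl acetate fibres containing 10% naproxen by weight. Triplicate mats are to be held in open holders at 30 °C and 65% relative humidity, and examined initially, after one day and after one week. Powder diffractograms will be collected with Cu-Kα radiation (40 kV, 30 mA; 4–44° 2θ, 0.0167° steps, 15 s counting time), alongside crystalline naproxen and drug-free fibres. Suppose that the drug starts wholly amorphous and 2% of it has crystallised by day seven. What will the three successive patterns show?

The figure to notice is the crystalline fraction of the whole mat. Naproxen makes up 10% of the fibres, and 2% of that has crystallised, so the day-seven specimen contains only 0.2% crystals by weight, or 2 mg per gram. Routine laboratory powder diffraction detects a crystalline drug in an amorphous polymer down to very roughly 1% of the specimen. Carefully optimised measurements can do better, but 0.2% is several times below the usual limit.

Could these conditions close that gap? Naproxen gives strong, sharp reflections, and fine steps and longer counting help to define them. However, the strongest, near 19° 2θ, lies on the polymer's broad scattering, and noise falls only with the square root of counting time. A porous mat puts little material in the beam, and crystals confined within fibres may be small enough to broaden their peaks. The pure naproxen reference shows where to look, but does not establish how little can be seen.

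All three patterns should therefore look amorphous. The initial one will show broad halos much like those of the drug-free fibres. The day-one pattern will be essentially the same, and the day-seven pattern will most likely still have no convincing naproxen peaks. Absorbed water may alter the shape or intensity of the halos slightly, but that is not evidence of crystallisation. Triplicates will agree because they share the same detection limit.

The supportable conclusion is that no crystallinity was detected. Calling the fibres fully amorphous and stable for a week would be wrong, and the unseen crystals could seed further growth. To set the actual limit, measure drug-free fibres spiked with about 0.2 to 5% crystalline naproxen. To catch the onset, examine the stored mats by polarised light microscopy or Raman mapping, which can locate individual crystals, and extend the trial.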